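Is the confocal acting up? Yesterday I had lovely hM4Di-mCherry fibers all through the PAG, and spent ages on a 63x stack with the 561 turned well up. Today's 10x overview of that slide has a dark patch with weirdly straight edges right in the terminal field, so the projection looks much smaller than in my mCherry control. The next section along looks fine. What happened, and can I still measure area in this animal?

You almost certainly bleached that patch during the 63x stack, and the confocal is fine. The laser scans a rectangle, so prolonged, strong 561 illumination leaves a straight-edged hole, usually through the full section thickness. The normal neighboring section fits that, and the animal should still be usable.

To confirm it, compare the patch with the position and field width of yesterday's stack, typically about 130 to 250 µm at 63x without zoom. Then move the stage a little. A bleached patch travels with the tissue, whereas an optical problem stays in the same part of the image. If the overview was tiled and the patch matches a whole 10x tile, retake a single field centered there to exclude a focus or stitching error.

Don't measure area from the bleached section as it stands, or fill in the hole by eye. The simplest solution is to use an overview taken before the stack, if its settings match, or substitute the adjacent section and record why. Measure matched rostrocaudal PAG levels in all animals, ideally three or more sections each, with the same settings and threshold rule.

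If that exact section is essential, lift the coverslip and stain for mCherry with a far-red secondary. The original fluorescence will not usefully recover, but the epitope often survives. Check that the rectangle has disappeared, and compare only with sections stained the same way.

Even in undamaged, antibody-stained sections, the projection may look smaller than in your control, probably because free mCherry fills axons better than the hM4Di fusion. An area difference between those constructs does not by itself show a difference in anatomy, so report this animal's measurement as the area of detectable receptor. Map the projection from your mCherry controls, after checking that the injections and labeled cell bodies are comparable. Systemic CNO also acts at the cell bodies, so treat any wider territory in those controls as potentially affected.

Next time, collect all your overviews first and leave the 63x stacks until last. Set up on a spare section, and use the lowest workable laser power with little averaging.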